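A viability stain is meant to tell us which cells have survived a drug. With the parasite Leishmania, it sometimes promises too much. Treated cells can exclude the dye although their cultures seldom grow again, because keeping a membrane sealed is only one requirement for dividing.

Biochemists face a similar gap with zinc-finger proteins, which recognise DNA. A preparation may glow from its fluorescent tag and run at the correct size, yet, for unknown reasons, yield no recognisable binding sequence. Each check confirms that something is there, while leaving its abilities untested.

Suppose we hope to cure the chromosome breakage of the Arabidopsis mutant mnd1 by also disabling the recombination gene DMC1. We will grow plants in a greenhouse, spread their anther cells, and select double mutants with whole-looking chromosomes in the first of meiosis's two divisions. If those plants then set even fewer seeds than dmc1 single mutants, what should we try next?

Selection here rests on an early sign, and early signs approve too many candidates when a tougher requirement follows. The neat chromosome resembles the unstained parasite or glowing protein. Its tougher requirement is to stay whole when its two copies, the sister chromatids, separate. Until then, the cohesion between them probably holds broken pieces in place. Trusting the early pictures could send us hunting for a separate fertility defect while the original breakage remained.

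The next move is to examine anaphase II or early telophase II, when sisters have parted and concealed damage becomes visible. Count fragments in roughly 50 cells per genotype across several plants, including wild type and both single mutants. Keep dmc1, itself poorly fertile, as the benchmark for seed set. If nearly all late cells are fragmented and seeds fall short of that benchmark, report a milder first division with repair still defective.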